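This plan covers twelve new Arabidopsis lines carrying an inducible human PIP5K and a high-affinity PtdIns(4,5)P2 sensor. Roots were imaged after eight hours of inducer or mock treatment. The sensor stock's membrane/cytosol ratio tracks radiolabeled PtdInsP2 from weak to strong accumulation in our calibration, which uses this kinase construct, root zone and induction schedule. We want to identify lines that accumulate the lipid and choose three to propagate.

We will select lines by membrane recruitment. That approach fails when a sensor misses the kinase's product, as PH(PLC) can in Arabidopsis roots, and a response to some unrelated stimulus would not rule out such a failure. Here, however, the sensor is already calibrated against lipid measurements under the same perturbation and across the relevant range. Radiolabeling each new line is therefore unnecessary.

We will use the calibration's microscope settings and root zone, excluding saturated images and confirming that sensor expression lies within the calibrated range. With line identities concealed, we will subtract background and divide plasma membrane intensity by adjacent cytosolic intensity. Cells will be averaged within each root, and roots will serve as replicates.

For each line, we will divide the mean induced ratio by the mean mock ratio and report its uncertainty alongside the parent's response. We will propagate the three lines with the largest reproducible increases and parent-like mock values. Lines without recruitment can be set aside.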